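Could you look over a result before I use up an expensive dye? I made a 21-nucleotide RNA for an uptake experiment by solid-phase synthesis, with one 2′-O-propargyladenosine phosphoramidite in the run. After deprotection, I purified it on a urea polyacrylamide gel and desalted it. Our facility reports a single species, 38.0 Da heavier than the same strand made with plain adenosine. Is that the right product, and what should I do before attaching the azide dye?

Yes, that is the mass you want. Replacing one hydrogen with a propargyl group adds 38.02 Da, which agrees with your measurement.

The time to question that arithmetic is when the propargyl sits on N3 of adenosine. Alkylation there makes C2 vulnerable to water, and ring opening followed by formyl loss leaves a gain of only 28 Da after a denaturing gel. Your building block puts the group on the ribose 2′ oxygen. The adenine ring is untouched, and this isomer is stable through purification. You have no reason to hunt for a lighter product or order a nucleoside digest.

Go ahead with your normal labelling procedure. Measure the concentration at 260 nm using the extinction coefficient of the unmodified strand. Set up a small copper-catalysed click reaction with the dye, a copper-stabilising ligand and fresh ascorbate, and run it on a gel beside unlabelled RNA. If you see a shifted, fluorescent band, scale up, remove the free dye and start your uptake experiment.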